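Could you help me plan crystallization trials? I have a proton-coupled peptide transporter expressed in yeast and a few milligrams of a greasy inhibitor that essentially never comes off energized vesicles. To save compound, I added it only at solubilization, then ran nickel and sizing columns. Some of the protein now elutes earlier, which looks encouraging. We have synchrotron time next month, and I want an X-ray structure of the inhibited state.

The usual approach is to trust a tight inhibitor to stay through purification, but its behavior in energized vesicles may not carry over to detergent. You could spend your beamtime on empty protein. I would proceed as follows.

1. Dose the purified transporter, and give this step first claim on your compound. Start with 100 µM for two hours on ice, making sure that drug exceeds protein on a molar basis. A gradient can accelerate binding without being required.

2. Reserve some protein without this dose, adding only the matching solvent, as your control.

3. Polish and concentrate if needed. Once loaded, a tight inhibitor can survive one drug-free sizing run, so it may not be needed in every buffer. If you also try a weak substrate, add it last, at 1–10 mM for an hour on ice, and leave it in.

4. Identify the early peak before setting trays. Compare matched extractions with and without drug, look for color and extra gel bands, and search mass spectrometry data against all yeast proteins. A drug can promote capture of a host complex even though the final pocket is empty, so the shift proves neither binding nor oligomerization.

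5. Choose your fraction. Extra mass can help cryo-EM alignment, but that benefit does not apply to crystals, so begin with the partner-free peak. If you pursue a drug-promoted complex, dose at extraction and again after purification. Test the association by colocalization and co-immunoprecipitation, and compare with partner-free structures for distortion.

6. Crystallize dosed and control samples. Phase with a ligand-free model, starting from the resting state for the control. Compare conformations and difference density before building any inhibitor.

This advice rests on limited structural evidence, and other labs have had mixed results. Treat the concentrations as starting points, and drop the late dose only if your control proves to be occupied.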